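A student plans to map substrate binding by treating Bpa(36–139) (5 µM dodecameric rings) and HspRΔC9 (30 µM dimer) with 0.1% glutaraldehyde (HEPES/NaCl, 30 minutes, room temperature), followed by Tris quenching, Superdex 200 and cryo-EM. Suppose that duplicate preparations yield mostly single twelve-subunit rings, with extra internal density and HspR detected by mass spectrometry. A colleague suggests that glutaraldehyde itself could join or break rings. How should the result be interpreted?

I'll start with what glutaraldehyde could do to the rings. At 5 µM they are roughly 70 nm apart, so links within a complex are favoured over links between complexes. Substantial joining would give early-eluting material and paired rings, while breakage would give smaller species. Size exclusion could hide those from the grid, so I'd look at the whole trace, but dodecamers went in and mostly single dodecamers came out twice. Neither process seems important here.

Next I ask what the density is extra relative to. An untreated Bpa reference lacks glutaraldehyde and Tris adducts as well as HspR, so those wouldn't cancel in a difference map. However, adducts should mainly decorate lysines, and would struggle to produce a substantial body of internal density. Cross-linked HspR could also merely co-elute, but I'd then need a separate artefact to explain the density. Bound HspR explains both observations, and identically fixed and processed Bpa alone would confirm the assignment.

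I would interpret this as HspR captured inside an intact Bpa dodecamer, with no sign that glutaraldehyde materially changed the assembly. The map gives the approximate binding region, though cross-linking and averaging over twelve equivalent positions mean that it won't by itself establish affinity, stoichiometry or individual contacts.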